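When a tool misses part of its intended population, the missed part gets misjudged.

Small tracer injections meant to mark mouse cortical neurons projecting to lower brain regions miss the earliest-born group. If all unlabelled cells are assigned to the other projection class, the apparent birth order of the two classes can reverse.

Likewise, many cultured cells given three premixed plasmids express one without expressing all, for unknown reasons. Counting by one marker includes these incomplete cells and understates what a complete cell produces. Both errors come from assuming coverage.

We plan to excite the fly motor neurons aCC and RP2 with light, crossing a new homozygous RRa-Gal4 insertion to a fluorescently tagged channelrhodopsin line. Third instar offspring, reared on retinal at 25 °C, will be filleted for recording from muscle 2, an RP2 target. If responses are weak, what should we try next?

Again, one tool is trusted to reach every member, and any that escape will look unresponsive.

| Case | Assumed reached | Liable to escape |
|---|---|---|
| Tracing | All descending neurons | The earliest-born |
| Transfection | Every plasmid's expression | One or more plasmids |
| Larva | Both neurons | RP2 |

Weak responses could therefore be wrongly blamed on RP2's synapse. Unlike extra DNA in lipid transfection, extra dose may help.

With an established RRa-Gal4 driver-GFP chromosome, third instars can show only aCC (muscle 1) with one copy, while two add RP2 (muscles 2, 9 and 10). Reports are mixed, and for your insertion this is only a suspicion. Before raising the light intensity, bring the driver in from both parents. Stain one-copy and two-copy larvae for the tag and the neuronal marker HRP, and record from a genotype whose RP2 terminals are labelled.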